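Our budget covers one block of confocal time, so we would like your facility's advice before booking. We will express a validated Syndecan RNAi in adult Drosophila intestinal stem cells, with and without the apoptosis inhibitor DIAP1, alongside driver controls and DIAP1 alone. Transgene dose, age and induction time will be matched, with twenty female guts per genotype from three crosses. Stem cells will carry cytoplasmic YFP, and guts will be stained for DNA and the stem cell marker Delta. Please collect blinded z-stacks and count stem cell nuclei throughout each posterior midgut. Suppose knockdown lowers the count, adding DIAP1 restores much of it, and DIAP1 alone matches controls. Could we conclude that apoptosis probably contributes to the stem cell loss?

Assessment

Stem cell number reflects a running balance of division, differentiation and death. Syndecan knockdown could lower the count by making cells differentiate, detach or stop expressing Delta, without killing them. However, DIAP1 inhibits caspases, so losses wholly independent of caspases should persist when it is added. Substantial restoration points to a caspase-dependent component, and the proposed claim leaves room for other routes alongside it.

DIAP1 might instead raise the count by increasing division or altering cell fate, since caspases have some nonlethal roles in the gut. A general effect of that kind should also appear with DIAP1 alone, which matches controls. Stressed cells kept alive can release growth signals, but this is chiefly a problem with p35, which leaves the initiator caspase Dronc active. DIAP1 inhibits Dronc as well. A nonlethal effect confined to knockdown cells remains possible, though it is a less direct explanation and is allowed for by the word probably.

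Surviving cells may also continue cycling and fail to complete division, leaving two nuclei in one cell. Counting nuclei would then exaggerate the size of the rescue. Yet if such cells persist only when DIAP1 is present, the natural explanation is that they are otherwise removed by apoptosis, which supports the same conclusion. Cytoplasmic YFP also shows cell outlines in the planned stacks, and the claim does not require the rescued cells to be healthy.

A second transgene could weaken the RNAi by competing for the driver and so mimic rescue, but transgene dose is matched. Matching age, sex and induction time limits differences in gut turnover, while blinded counts throughout the posterior midgut avoid biased field selection. Twenty guts from three crosses are reasonable for detecting a large effect.

Yes, that pattern would justify concluding, with reasonable confidence, that apoptosis probably contributes to the stem cell loss. None of these alternatives undermines a claim of that strength, and the confocal block can be booked for the experiment as designed.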